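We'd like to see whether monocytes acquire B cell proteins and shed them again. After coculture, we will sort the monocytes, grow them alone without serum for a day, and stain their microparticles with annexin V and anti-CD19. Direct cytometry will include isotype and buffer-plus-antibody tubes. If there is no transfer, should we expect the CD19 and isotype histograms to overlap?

Your picture of "nothing happened" is borrowed from a different detecting molecule. Because incidental binding varies from one molecule to the next, a true zero can sit above such a reference. A tube without sample cannot expose binding that needs sample.

The histograms could thus separate with no transfer whatever, and you would credit the monocytes with recycling a protein they never acquired.

CD19 antibodies can stain CD19-free microparticles above both of your controls, so measure that background directly. Grow monocytes without B cells, confirm that they lack CD19, and put them through the same sort and particle preparation. Add a second negative cell type if possible. Stain equal amounts with an identical clone, fluorochrome and concentration. Call CD19 detected only when the coculture particles repeatedly exceed these negatives by more than the negatives vary, and check a weak difference by immunogold electron microscopy.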